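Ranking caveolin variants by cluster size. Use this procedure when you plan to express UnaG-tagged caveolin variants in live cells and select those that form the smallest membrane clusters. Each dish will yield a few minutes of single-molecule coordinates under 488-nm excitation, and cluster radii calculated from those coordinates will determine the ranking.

1. Prepare phenol-red-free, high-glucose DMEM with 75 mM HEPES (pH 8) and 2% w/v glucose.
2. Add 560 µg/mL glucose oxidase and 400 µg/mL catalase, because oxygen shortens flashes, and fewer photons blur small clusters. Molecules brighten in fixed cells, but the live-cell gain is unquantified.
3. Include 300–1000 nM bilirubin, which sustains blinking.
4. Check movement, shape and viability after illumination against unlit cells in this and ordinary medium, since the protection known in Cos7 may not transfer.
5. Unless cells fare poorly or clustering needs oxygen, rank every variant in this medium.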